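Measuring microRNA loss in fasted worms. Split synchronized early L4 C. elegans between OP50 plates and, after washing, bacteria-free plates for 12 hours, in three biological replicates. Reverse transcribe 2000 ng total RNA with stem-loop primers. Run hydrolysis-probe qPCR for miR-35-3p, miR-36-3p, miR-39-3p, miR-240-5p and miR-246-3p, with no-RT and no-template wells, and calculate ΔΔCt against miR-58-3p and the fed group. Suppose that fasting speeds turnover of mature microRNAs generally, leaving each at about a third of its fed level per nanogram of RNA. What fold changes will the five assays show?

All five assays will show fold changes of about 1, so the loss will be invisible.

The reference, miR-58-3p, is itself a mature microRNA. Its decline would matter little if it were small beside that of the targets, but here it falls just as far. With equal RNA input, a drop to one third delays each target by about 1.6 cycles and delays miR-58-3p by the same amount. ΔCt is unchanged, ΔΔCt is zero, and the calculated fold change is 1 although the true value is about 0.33. Replicates will only reproduce this cancellation, and the no-RT and no-template wells cannot reveal it.

The clue will be in the raw data, where all six assays come up about 1.6 cycles later in fasted samples. To measure the loss, add a fixed amount of a synthetic microRNA absent from worms to each 2000 ng of RNA before reverse transcription, and normalize to that. Treat miR-58-3p as a sixth target. All six should then read about 0.33.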